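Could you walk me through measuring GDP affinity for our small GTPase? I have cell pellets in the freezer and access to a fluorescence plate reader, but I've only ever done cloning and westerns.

I'd use mant-GDP, which brightens on binding, then compete it off with ordinary GDP. The catch is that small GTPases purify with nucleotide already bound and often bind too tightly for a simple titration.

Assuming a His tag, sonicate the pellets in 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM MgCl2, 1 mM TCEP and 20 mM imidazole. Spin, bind to nickel resin, wash, elute with 250 mM imidazole and desalt. Check purity by Coomassie and concentration by Bradford.

To load, incubate about 50 µM protein with 10 mM EDTA and twentyfold excess mant-GDP for 30 minutes at room temperature. Add 20 mM MgCl2 and desalt thoroughly. In a black plate, read 1 µM protein at 360 nm excitation and 440 nm emission, add 200 µM GDP, and fit the exponential decay, which may take hours. Include wells without GDP for bleaching, and wells with excess EDTA, which should drop within minutes. This off-rate is often enough for comparing mutants.

For a true Kd, remove nucleotide using alkaline phosphatase beads and use the protein immediately, as it is unstable. Titrate it into 100 nM mant-GDP, fit a quadratic binding equation, then compete with GDP to get its affinity. If the curve breaks sharply at 1:1, binding is too tight, so borrow a stopped-flow instrument and divide off-rate by on-rate.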